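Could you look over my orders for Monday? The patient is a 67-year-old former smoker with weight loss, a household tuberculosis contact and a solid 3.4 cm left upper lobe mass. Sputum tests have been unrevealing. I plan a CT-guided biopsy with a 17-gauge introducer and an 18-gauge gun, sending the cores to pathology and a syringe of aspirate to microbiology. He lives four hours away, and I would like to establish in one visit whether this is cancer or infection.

Make one important change: put part of that aspirate in formalin for a cell block. Your current orders leave the cancer question entirely to the cores, which can contain convincing benign tissue and still have missed the tumor. A block is less sensitive alone, but finds some of those cancers. Where cores miss roughly one cancer in ten, adding it may halve the misses.

1. Before Monday, agree on minimum volumes with both laboratories. There is no established best split.
2. Cut two or three cores, fix them in 10% formalin, and order organism stains with the histology.
3. Take out the gun, connect a 10 mL syringe to the introducer, and aspirate before you withdraw. This needs no new puncture. Try even if coring fails, as long as he is stable. Check the tip against the initial images, because bleeding can enlarge the apparent target, and blood and necrosis hide tumor cells.
4. Keep the microbiology portions sterile and unfixed. Inoculate a mycobacterial/fungal bottle if your laboratory accepts that, and reserve material for tuberculosis PCR as well. Add an anaerobic bottle if you suspect bacterial infection.
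5. Fix the remainder in formalin for a paraffin cell block, even if the cores look excellent. It can also supply immunohistochemistry if they prove scant.
6. Treat malignancy in either specimen as positive. If both are negative and the mass remains suspicious, pursue it. A positive tuberculosis result does not exclude cancer, and negative tests do not exclude infection.

Watch for pneumothorax and hemoptysis as usual. Whether aspiration adds risk is unknown, and extra cores or culture of a fresh core remain reasonable. The evidence is limited and retrospective, so record each specimen's result and see how many of your confirmed cancers appear only in the block.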